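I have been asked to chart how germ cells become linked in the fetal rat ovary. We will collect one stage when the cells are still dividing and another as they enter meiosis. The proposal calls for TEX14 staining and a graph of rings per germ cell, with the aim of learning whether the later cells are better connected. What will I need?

The early stage is still mitotic, and that catches my attention. In C57BL/6 mouse ovaries, TEX14 marks about half of RacGAP rings at E12.5 and about 90% at E14.5. TEX14 counts consequently rise while RacGAP counts do not. That pattern is established for mice, so I must measure the shares in rats myself.

I will first co-stain a few ovaries per stage for TEX14, RacGAP and VASA, using identical settings. Wild-type mouse ovaries at those two ages will be my controls. If they miss their expected shares, I will revisit staining and staging.

I will take 0.5 µm z-steps and score three planes 10 µm apart, tallying germ cells and each kind of ring between them, with one rule for partial labeling.

Any RacGAP-only rings could be young bridges or passing midbodies, and this pilot cannot tell me which. If the rat shares are high and similar, I will compare ring numbers with TEX14. Otherwise, I will graph both counts per germ cell and draw no connectivity conclusion from either alone.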